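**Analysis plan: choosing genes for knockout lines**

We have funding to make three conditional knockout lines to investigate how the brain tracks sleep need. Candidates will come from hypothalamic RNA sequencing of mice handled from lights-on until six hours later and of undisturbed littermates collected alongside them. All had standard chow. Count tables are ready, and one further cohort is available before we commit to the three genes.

Ranking by fold change could spend our budget on hunger genes, because handled mice can lose around 5% of their weight. This is not universal, so the next cohort will first establish intake and weight change against two same-hour baseline weighings.

If weight drops, matching food alone is inadequate. We will add sleeping mice fasted to the same loss and prioritize genes that distinguish deprivation from both controls. If eating increases, we will equalize intake and still check weight, since a deficit may remain. No line will be ordered before these comparisons.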